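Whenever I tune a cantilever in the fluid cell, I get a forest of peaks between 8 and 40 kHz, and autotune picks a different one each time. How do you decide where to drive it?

Use the thermal spectrum to choose. The forest is normal and comes from fluid cell resonances, which fool autotune.

1. With the drive off, record a thermal spectrum in liquid, about 50 to 100 µm above the surface. Expect a broad peak around a quarter to a third of the air frequency.

2. Manually pick a strong, stable driven peak near that maximum, and drive on it or slightly below.

3. Engage and check that amplitude drops sharply on contact. If it doesn't, try the neighbouring peak. For delicate samples, start with a few nanometres of amplitude and an 80 to 90% setpoint.

If the peaks wander, clear bubbles, reseat the chip and allow 20 minutes to settle. Photothermal drive or PeakForce mode, if available, avoids the forest altogether.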